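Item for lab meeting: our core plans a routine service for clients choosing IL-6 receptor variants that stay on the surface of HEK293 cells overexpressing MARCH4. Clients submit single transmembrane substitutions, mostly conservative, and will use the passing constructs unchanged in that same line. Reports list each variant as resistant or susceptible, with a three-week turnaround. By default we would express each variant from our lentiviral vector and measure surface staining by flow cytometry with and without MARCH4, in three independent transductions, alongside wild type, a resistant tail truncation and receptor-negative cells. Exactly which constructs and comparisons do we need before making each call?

We can start with how big a difference we have to see. If MARCH4 lowers wild-type staining severalfold and independent transductions scatter by perhaps 20%, triplicates give us a standard error of about 16% on each with-to-without ratio. Those figures are guesses, but wild type and the tail truncation show us the real window in every run, and even a threefold window would dwarf that error.

Could a variant look resistant simply because it never reaches the surface? Conservative transmembrane substitutions will seldom abolish trafficking, and any that did would sit near the receptor-negative cells in the arm without MARCH4, so we would already see it. Could we swamp the ligase with receptor? With a common vector and a single changed residue, synthesis should be similar across constructs, and general saturation would show up as wild type failing to drop. Timing is comfortable too, since receptor turnover takes hours and lentiviral expression settles within days, well inside three weeks.

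We might also worry that a substitution preserves staining by reducing shedding or improving recycling while still being ubiquitinated. That would matter if we were claiming to map MARCH4 recognition. But our clients want receptor on the surface of these cells, and they will use the same constructs in the same line, so whatever keeps it there for us will keep it there for them. A catalytically dead ligase or a ubiquitination assay would not change their choice. Altered antibody binding is similarly remote, because the epitope is outside the membrane and each variant is compared with itself.

That leaves little risk of a misleading call, and we go ahead with the default: each variant, wild type and the tail truncation, with and without MARCH4, in three transductions, plus receptor-negative cells. We call a variant resistant when it stains clearly above background and retains signal much as the truncation does, and susceptible when MARCH4 pulls it down toward wild type.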